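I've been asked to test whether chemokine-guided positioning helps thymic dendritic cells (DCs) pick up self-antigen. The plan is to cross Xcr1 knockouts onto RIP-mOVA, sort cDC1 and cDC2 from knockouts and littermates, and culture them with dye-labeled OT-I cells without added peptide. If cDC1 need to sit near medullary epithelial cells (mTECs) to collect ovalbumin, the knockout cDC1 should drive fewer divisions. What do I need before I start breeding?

I need to know that these DCs aren't making OVA themselves. It ought to be confined to mature mTECs, but in RIP-mOVA, ordinary RT-qPCR finds Ova RNA in several medullary antigen-presenting subsets. That could be antisense RNA or real expression. OT-I cells respond to homemade and acquired antigen alike, so fewer divisions wouldn't necessarily mean less pickup.

First, then, I'll sort cDC1, cDC2 and mature mTECs and run Ova RT-qPCR, with no-reverse-transcriptase and nontransgenic controls and an epithelial marker for carryover. If the controls are clean and only mTECs amplify, I can read DC presentation as acquisition.

If the DCs have more signal than carryover explains, I'll try strand-specific RT-qPCR with a no-primer reverse transcription control, plus in situ hybridization for sense Ova alongside cell markers. I can't count on those resolving it.

Unless I can exclude sense expression in positive DCs, I'll make the cross with RIP-OVAhi, where the transcript is restricted to mature mTECs. Secreted antigen would suit this question. The sort gets booked before the breeding.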